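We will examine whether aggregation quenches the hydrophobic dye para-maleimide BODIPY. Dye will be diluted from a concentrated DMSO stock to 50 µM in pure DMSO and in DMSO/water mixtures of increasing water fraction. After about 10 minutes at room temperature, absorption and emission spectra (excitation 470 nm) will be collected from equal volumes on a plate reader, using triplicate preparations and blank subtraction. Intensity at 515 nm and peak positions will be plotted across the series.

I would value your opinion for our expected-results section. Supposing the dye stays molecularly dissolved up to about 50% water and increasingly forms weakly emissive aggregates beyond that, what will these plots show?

A dye molecule leaving the stock meets its new solvent within seconds. Up to about 50% water, it remains solvated throughout the wait and is measured as a monomer. Its surroundings become more polar, which could alter its emission, but the BODIPY core changes little in dipole moment on excitation, and DMSO is already very polar. Shifts of a few nanometres and modest brightness changes are likely. Mimicking aggregation would require a steep, severalfold loss, whereas solvent effects should be gradual and leave the absorption band narrow.

Beyond 50% water, the molecule increasingly joins its neighbours. At 50 µM, encounters are frequent, so ten minutes should allow substantial aggregation, although mixtures near the threshold may still be changing. Maleimide hydrolysis should be minor over this time in unbuffered solvent. The molecules left dissolved then supply most of the light.

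Those molecules also shade one another and reabsorb emission, since peak absorbance in a well could be roughly 1 to 2. This can soften the initial decline and move the apparent emission maximum slightly to the red, but it cannot conceal extensive conversion to weak emitters.

The 515 nm plot should therefore stay high, with modest drift, up to about 50% water, then fall progressively to a low value in the most aqueous mixtures. Peak positions should be nearly constant over the first range, at roughly 500 to 505 nm for absorption and 510 to 520 nm for emission. Beyond the threshold, absorption should flatten and broaden, possibly with a shift or shoulder whose direction depends on packing. The weakening emission should remain near the monomer position, with a red-shifted contribution only if the aggregates emit enough to be seen. Intensity loss coinciding with absorption broadening will support quenching by aggregation.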